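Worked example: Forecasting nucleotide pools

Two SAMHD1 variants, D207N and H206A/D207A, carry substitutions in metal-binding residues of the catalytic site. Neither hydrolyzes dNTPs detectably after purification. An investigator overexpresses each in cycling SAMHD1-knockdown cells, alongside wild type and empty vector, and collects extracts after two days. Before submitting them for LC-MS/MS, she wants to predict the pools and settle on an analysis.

Cellular dNTP pools reflect what an enzyme can do inside the cell, which sometimes exceeds what it does after purification. That gap can arise when a mutation weakens regulation but spares the catalytic site. The allosteric mutant D137A, for example, can give pools between empty vector and wild type when overexpressed. Abundant protein, cellular GTP or endogenous subunits might compensate for its defect. The cause is untested and reports are mixed, so anyone using a regulatory mutant should check its behavior in a pilot.

Here, both variants have lost residues needed for catalysis itself, and stronger activation cannot replace them. The straightforward prediction is therefore correct. Both should resemble empty vector, and either can serve as the null control. The analysis proceeds as usual.

1. Confirm by immunoblot that both variants are expressed at about the same level as transfected wild type. An absent protein would also leave the pools unchanged.

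2. Normalize each dNTP to cell number, and verify that wild type clearly lowers it relative to empty vector.

3. Express each variant's effect as R = (empty vector − mutant) / (empty vector − wild type). A value of one indicates wild-type depletion, and the expected value here is zero. R describes the pool and should not be read as a turnover rate.

4. Estimate uncertainty from independent transfections, and compare each variant with both empty vector and wild type.

5. Verify the ranking with a second method, such as single-nucleotide incorporation.

6. Assay any downstream phenotype directly, since pool sizes alone do not establish it.

If both values lie near zero, the investigator can report that the variants do not detectably deplete dNTPs, in agreement with their biochemistry. There is then no residual activity to explain, so she needs neither an expression titration nor a repeat in knockout cells.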